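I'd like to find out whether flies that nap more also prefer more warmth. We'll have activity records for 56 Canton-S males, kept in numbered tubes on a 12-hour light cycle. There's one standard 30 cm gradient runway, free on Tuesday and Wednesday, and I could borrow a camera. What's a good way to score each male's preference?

Start with the fact that your subjects must share an apparatus. The longer each occupies it, the further apart the first and last are measured, which matters for any trait with a daily rhythm.

Temperature preference rises through the light period. Even ten-minute filmed trials would take over five hours a day, adding a warm bias to the later males that could obscure any link with napping.

Fortunately, a solitary fly settles in about three minutes, and waiting 10–20 makes little difference to the reading. The familiar longer trials belong to group assays. Leave the camera, give each male three undisturbed minutes on an equilibrated 18–30°C gradient, and record the temperature once at his resting place. With a minute to swap flies and recheck the gradient, you can run 28 a day, in random order, within the same two mid-afternoon hours.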